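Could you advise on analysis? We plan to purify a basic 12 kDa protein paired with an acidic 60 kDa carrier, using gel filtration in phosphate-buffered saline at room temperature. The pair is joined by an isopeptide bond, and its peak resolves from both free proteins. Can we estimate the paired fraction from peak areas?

You are counting pairs after a separation, which undercounts any that let go along the way. Single-armed antibody fragments, for instance, possibly slip off influenza antigen during purification and so go unmapped. Likewise, proteins held only by opposite charges can part on a column at just 10 mM NaCl, because salt screens their attraction.

Such losses need a reversible association, however, and your isopeptide bond is covalent. Neither saline nor dilution will undo it.

Keep your buffer and integrate the peaks as usual. Correct each area for its extinction coefficient, then divide the moles of paired carrier by the total of paired and free carrier.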